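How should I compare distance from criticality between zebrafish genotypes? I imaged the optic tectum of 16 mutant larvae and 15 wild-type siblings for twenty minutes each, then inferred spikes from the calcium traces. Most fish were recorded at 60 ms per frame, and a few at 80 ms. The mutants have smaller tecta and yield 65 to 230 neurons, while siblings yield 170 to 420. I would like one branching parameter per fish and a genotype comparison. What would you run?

A quick fit to all your neurons could place the mutants further from criticality simply because they supply fewer cells. Multistep regression tolerates randomly missed spikes. Imaging instead follows fixed neurons and sums their spikes into slow frames, and that combination lowers the estimated branching parameter m, severely below roughly 100 neurons.

1. Sum spikes per frame into A(t). Regress A(t+k) on A(t) for slopes r_k, then fit r_k = b·m^k. Use a common lag range covering several times τ = −Δt/ln(m), where Δt is the frame interval.

2. Check stationarity by also fitting an exponential with an offset, and a line. Reject a recording if the offset more than halves the squared residual, the two τ values differ by more than twice the smaller, or the line beats the plain exponential. Keep a clearly decaying curve even if its mean r_k is not significantly positive.

3. Most importantly, refit many random neuron subsets at several sizes, and plot m against count for each fish. If the curves are flat throughout, as can happen very near criticality, you need no matching.

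4. Otherwise, blind to genotype, choose one count on the plateau, provisionally 125 or more. That figure comes from one model, so trust your curves. Exclude fish below it and report exclusions by genotype. Don't cut everyone to 65, because the bias also depends on the true m and need not cancel.

5. Average repeated draws at that count to get one value per fish. It is probably a lower bound, especially if the curve is still rising.

6. Convert the 80 ms values using m_ref = m^(60/80), or compare τ.

7. Matching is a reasoned but untested precaution, so check that the difference survives other counts, including a lower one that restores excluded fish. Also confirm that shuffling time flattens r_k to about zero.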